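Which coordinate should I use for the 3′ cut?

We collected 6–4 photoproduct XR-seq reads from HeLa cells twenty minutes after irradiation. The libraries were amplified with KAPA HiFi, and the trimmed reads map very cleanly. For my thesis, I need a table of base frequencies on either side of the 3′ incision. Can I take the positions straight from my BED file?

Best answer: Libraries like yours can include fragments that missed 3′ ligation, which KAPA HiFi amplifies by priming on insert bases resembling the adapter's beginning. Trimming strips those bases, leaving cleanly mapping reads that stop too early, beside a false motif.

Before making your table, look up the three genomic bases following each read on its own strand. For each length, compare how often they equal the adapter's first three bases with the product of their background frequencies. If matches are enriched, particularly among short reads, drop matching reads of every length, along with matching background sites.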